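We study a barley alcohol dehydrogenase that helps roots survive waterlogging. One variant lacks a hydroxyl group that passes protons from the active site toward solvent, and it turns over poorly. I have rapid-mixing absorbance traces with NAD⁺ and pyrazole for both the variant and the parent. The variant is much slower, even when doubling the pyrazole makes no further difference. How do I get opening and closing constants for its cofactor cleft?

Remeasure by protein fluorescence with several chemically different traps, and take your constants from the fastest. Saturation only removes the wait for pyrazole to bind. Its subsequent deprotonation and adduct formation keep their own pace, which a damaged relay can slow enough to make closure look ten or more times slower than it is.

1. Compare pyrazole with trifluoroethanol, which deprotonates without making an adduct, and caprate, which arrives ionized. Confirm that each binds the barley enzyme.

2. Excite at 295 nm and check for quenching at 320–340 nm.

3. Load enzyme in one syringe and NAD⁺ (A) plus trap (L) in the other. Try 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, adjusting for your affinities. Vary both ligands for parent and variant.

4. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if it is undetermined, or use a hyperbola if trap concentration has no effect.

5. Tabulate variant-to-parent ratios of k_lim and k_lim/K_A. This is the decisive comparison, because a step completed before the trap arrives cannot depend on its identity. A large loss confined to one trap points to that trap's chemistry, whereas agreement vindicates pyrazole.

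6. Follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches it and increases with pH indicates ternary-complex deprotonation.

7. Fit the fastest trap's progress curves globally by numerical integration, assigning each enzyme species a fluorescence factor. Check the implied dissociation constants against steady-state values, and discard models needing very different closure constants for different traps.

Support for this approach is narrow, and it assumes that traps bind after closure. Your fastest trap may also be partly limiting, so present the constants as dependent on the model.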